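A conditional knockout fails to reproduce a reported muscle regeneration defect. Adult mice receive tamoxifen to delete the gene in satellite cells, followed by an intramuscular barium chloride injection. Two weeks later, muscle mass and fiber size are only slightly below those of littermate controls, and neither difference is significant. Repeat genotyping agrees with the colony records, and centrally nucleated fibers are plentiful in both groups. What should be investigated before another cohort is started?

First find out whether the gene was actually deleted in the satellite cells that rebuilt the muscle. Routine genotyping only confirms the inherited alleles, and a minority of cells that escape recombination can expand and repair a muscle within two weeks. The plentiful central nuclei make a failed injury unlikely.

Sort satellite cells from a few spare tamoxifen-treated mice, before and after injury, and measure the intact floxed allele by qPCR, ideally with protein or transcript from the deleted exon. Whole muscle is too dilute for this before injury, and a reporter does not prove deletion at your locus. With a good antibody, costaining existing sections with PAX7 is quicker. Poor initial deletion calls for fresh tamoxifen, typically 75 to 100 mg/kg daily for five days. Good deletion that fades after injury points to escapers, so continue dosing during regeneration or use flox/null animals. If the DNA is deleted but protein persists, wait longer before injuring.

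Next, check what the controls are. Cre-positive flox/+ littermates lose one copy with tamoxifen and may have a partial defect that narrows the gap. Germline recombination can also leave a null allele that routine primers miss, so test ear DNA for the deleted band. Replot the existing data by full genotype and sex. Tamoxifen-treated, Cre-positive +/+ mice are the cleanest reference.

Then compare your design with the original report, especially the Cre line, controls, washout, injury agent and time point. Some Pax7-CreERT2 alleles disrupt Pax7, which can inflate an effect measured against Cre-negative controls. Day 14 can also miss a transient delay, so examine embryonic myosin, fiber size and PAX7 counts at days 5 to 7 in your pilot.

Finally, remeasure only centrally nucleated fibers, blinded and with the mouse as the unit. If the confidence interval includes the published effect, the result is inconclusive and the next cohort needs to be larger.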